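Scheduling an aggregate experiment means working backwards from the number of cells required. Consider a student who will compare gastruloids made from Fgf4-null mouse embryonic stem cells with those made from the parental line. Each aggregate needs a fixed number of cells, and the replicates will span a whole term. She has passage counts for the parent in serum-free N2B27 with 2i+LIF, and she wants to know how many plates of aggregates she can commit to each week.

Her supply depends chiefly on the mutant's maintenance medium. Although 2i already blocks MEK, prolonged serum-free culture in 2i+LIF can sharply reduce proliferation of Fgf4-null cells, so parental counts may promise too much. She should maintain the mutant on fibronectin in 2i+LIF with 10% fetal bovine serum and budget from its own recent counts. Serum carries signals of its own and must be withdrawn a day or more before aggregation. Because the evidence is a practical observation in one background, she should chart population doublings throughout the term.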